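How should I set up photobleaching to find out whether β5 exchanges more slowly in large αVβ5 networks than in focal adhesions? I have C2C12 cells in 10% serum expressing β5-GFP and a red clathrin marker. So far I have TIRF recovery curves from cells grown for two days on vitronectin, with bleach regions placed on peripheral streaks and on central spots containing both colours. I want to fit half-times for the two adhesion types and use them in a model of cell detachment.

Make sure you have networks before fitting anything. Two days on vitronectin gives mainly focal adhesions and small plaques, while large networks take roughly ten. Your model would probably receive a plaque half-time under the wrong name.

Switch to fibrillar collagen I and bleach at 48–72 hours. Neutralize eight volumes of ice-cold rat-tail stock (3–4 mg/mL) with one volume apiece of 10× DMEM and 10× reconstitution buffer (26 mM bicarbonate and 20 mM HEPES final, pH 7.4). Clear it at 9,000 g for 3 minutes at 4 °C. Coat cold glass thinly enough for TIRF, wait 5 minutes on ice, and incubate for 30 minutes at 37 °C in 5% CO₂. Add cells before it can dry. Support for the faster timing is mostly visual, so inspect both coatings daily for three days.

Next, choose regions by interconnected β5 and tagged stonin1, confirming afterwards that they lack paxillin. Most network area is clathrin-free, so targeting clathrin samples an unrepresentative minority. Fit clathrin-free network, clathrin plaques and focal adhesions separately, all on the same coating.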